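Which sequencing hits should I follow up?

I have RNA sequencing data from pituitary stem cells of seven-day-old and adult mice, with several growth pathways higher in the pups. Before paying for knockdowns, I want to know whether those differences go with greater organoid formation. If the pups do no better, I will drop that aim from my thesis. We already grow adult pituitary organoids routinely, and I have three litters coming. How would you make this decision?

**Best answer:** Most people would first plate both ages in their routine adult medium. That rich mixture inhibits neonatal outgrowth, so you could abandon a good aim over a false tie.

Give half of each preparation, pup and adult, the full recipe. Give the other half your base plus just RSPO1, EGF, p38 inhibitor and cholera toxin, and base your decision on that comparison. Expect pup yield to increase many times over with adult yield roughly unchanged. This has not been widely replicated, so confirm both responses before ordering knockdown reagents.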